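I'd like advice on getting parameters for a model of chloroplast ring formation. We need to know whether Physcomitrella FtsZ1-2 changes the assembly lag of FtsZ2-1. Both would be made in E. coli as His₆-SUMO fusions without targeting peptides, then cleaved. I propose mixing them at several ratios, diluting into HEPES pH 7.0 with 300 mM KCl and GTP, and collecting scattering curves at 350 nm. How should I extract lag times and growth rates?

Your parameters will mean something only if the curves come from filaments. These two recombinant proteins aggregate at neutral or acidic pH and at higher salt, so the proposed dilution would have you fitting precipitation. Fix that first.

1. Purify each in 25–50 mM glycine, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Hold pH 9.5 through nickel binding and cleavage, with 0.5 mM GDP in the cleavage step. Avoid NaOH and use KOH, as sodium inhibits both proteins.

2. Finish each stock at either pH 9.5 with 150 mM KCl or pH 10.5 with 50 mM KCl, according to which keeps more dissolved.

3. Run reactions at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Allow for stock carryover so that pH and salt are identical at every ratio.

4. Use 7.5 µM total protein, including each protein alone. Also run FtsZ2-1 alone at its concentration in each mixture. Record a baseline, then add 2 mM GTP, or GDP for controls.

5. Establish by negative-stain electron microscopy that only the GTP samples contain filaments.

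6. Draw a tangent at the steepest part of each curve. Its slope is the apparent growth rate, and its crossing with the baseline gives the lag. Compare replicates across ratios, treating slopes as relative because bundling also raises scattering.

Rates at pH 10 may differ from those inside chloroplasts, and whether these proteins tolerate a chloroplast-like buffer near pH 8 is still open. Exchange 7.5 µM aliquots into HEPES pH 8 and glycine pH 9 and 10, keeping 100 mM KCl, magnesium and glycerol constant. Centrifuge without GTP, measure dissolved protein, and compare responses to GTP and GDP. Collect the series for your model at the lowest pH where both proteins stay soluble and assemble only with GTP.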